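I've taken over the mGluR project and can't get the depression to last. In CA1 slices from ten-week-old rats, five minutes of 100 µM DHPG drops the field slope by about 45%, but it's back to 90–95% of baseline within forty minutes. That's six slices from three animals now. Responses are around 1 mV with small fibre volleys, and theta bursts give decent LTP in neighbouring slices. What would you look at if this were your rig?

I'd look first at induction strength. Your acute depression shows that the drug is arriving, and the LTP argues for healthy slices, but five minutes can be marginal in adults. Check whether your predecessor used S-DHPG, since 100 µM racemate contains only half as much active isomer and gives only about half-maximal LTD in adult CA1, even over ten minutes. Then try 100 µM S-DHPG, or 200 to 300 µM racemate, for ten minutes, timed from its arrival in the chamber.

Use freshly made stock for that attempt, because partly oxidised DHPG can still depress responses transiently. Freeze single-use aliquots away from light and dilute just before application.

Next I'd check the bath, aiming for 30 to 32 °C at the slice and 2 to 3 ml/min. A dye run without tissue will show whether a large bubble trap is blunting your short application. I'd also allow at least two hours of recovery, since lasting mGluR-LTD can depend on protein synthesis, which slicing disturbs. Match your predecessor's slice position too, as dorsal slices tend to give less DHPG-LTD than ventral ones.

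The quickest test is to interleave five and ten minutes of fresh drug in slices from two or three rats, measuring 50 to 60 minutes into washout. If both work, suspect the old stock or concentration, and if only ten works, it was exposure. If neither does, use three- to four-week-old rats as a positive control to separate age from rig conditions.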